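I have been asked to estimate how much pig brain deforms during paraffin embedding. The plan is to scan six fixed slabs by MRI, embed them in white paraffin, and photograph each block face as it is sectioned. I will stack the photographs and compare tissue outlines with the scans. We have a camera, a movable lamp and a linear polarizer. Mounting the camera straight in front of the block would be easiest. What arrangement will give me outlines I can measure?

My measurement depends on edges, and photographing pig brain in white paraffin face-on loses detail and edge definition. That rules out the easy mount.

The next idea would be polarized imaging exactly at Brewster's angle, to exclude tissue below the cut. But in paraffin-embedded human neocortex, that gives weak contrast and strong vertical stripes. Lifting the lamp slightly improves the contrast there and swaps the brightness order of gray and white matter. Offset lighting gives usable pictures of pig brain too, so I will start with it, and read the brightness order from my own blocks.

First, I calculate the angle as arctan(n). With n about 1.54 for paraffin, that is 57° from the surface normal. The camera goes at that angle on one side and the lamp on the other.

Second, I put the polarizer in front of the lens and rotate it to pass the s-polarized reflection.

Third, and most important, I raise only the lamp, by a few degrees, and point it down at the block. I watch an edge where tissue slopes beneath the wax, and stop as soon as contrast is clear with nothing buried showing. A bigger offset can get rid of stripes while exposing deeper tissue, and I could mistake that enlarged outline for deformation.

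Fourth, I fix the lighting for the series and identify gray and white matter from their anatomy. If the lamp ever moves, my intensity thresholds need checking again. I also photograph a scale grid in the cutting plane so I can correct the oblique view before measuring.

Finally, I expect leftover stripes. To reduce them, I can try column normalization and Fourier masking, each with median filtering, and keep the cleaner output.

I will build the angled mount and accept some striping in exchange for outlines that belong to the cut surface.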